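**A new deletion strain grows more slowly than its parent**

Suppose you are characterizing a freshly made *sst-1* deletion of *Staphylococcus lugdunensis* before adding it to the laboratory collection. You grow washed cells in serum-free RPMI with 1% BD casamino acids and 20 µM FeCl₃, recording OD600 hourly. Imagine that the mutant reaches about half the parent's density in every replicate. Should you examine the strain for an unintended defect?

Yes, treat this as an ordinary strain problem.

A sound *sst-1* mutant can look unfit in serum-free RPMI with casamino acids when no iron is added. Under those conditions the parent obtains iron through its Sst catechol transporter, even without a supplied ligand, and the mutant often cannot grow. That difference disappears when the cultures are given FeCl₃.

Your medium already contains 20 µM FeCl₃, so the mutant does not need Sst to get its iron, and a persistent gap calls for another explanation. Casamino acids are fine in an iron-replete culture. There is no reason to remove them or to restrict iron with horse serum here.

Streak the stock to check its purity, and confirm the deletion boundaries by PCR and sequencing. Compare an independently made deletion clone with the parent in the same medium. If that clone grows normally, deposit it and retire the first. If both clones are slow, look for an effect of the construct on neighboring genes, and rebuild it if you find one.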